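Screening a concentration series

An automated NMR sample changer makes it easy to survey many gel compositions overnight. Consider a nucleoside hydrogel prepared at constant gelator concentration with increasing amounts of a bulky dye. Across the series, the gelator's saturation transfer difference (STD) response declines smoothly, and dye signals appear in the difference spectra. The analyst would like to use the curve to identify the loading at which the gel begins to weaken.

The curve resembles competition, but fibres have no fixed binding capacity. Exchanging dye may join them, and gelator STD can decline whether stiffness rises, holds or falls. At each loading, measure dissolved gelator by fully relaxed proton NMR against a coaxial standard. Then seek rigid dye in wet-gel carbon-13 cross-polarisation magic angle spinning spectra. Broad dye peaks with less dissolved gelator suggest co-assembly and possible stiffening, whereas more dissolved gelator suggests weakening. Evidence across loadings is limited, so confirm any threshold by rheology.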